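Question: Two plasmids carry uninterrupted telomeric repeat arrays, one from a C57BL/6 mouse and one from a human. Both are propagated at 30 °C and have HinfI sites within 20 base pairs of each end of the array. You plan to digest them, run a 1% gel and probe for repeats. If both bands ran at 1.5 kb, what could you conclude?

Model answer: A whole fragment is being used to measure one of its parts, which exaggerates that part whenever much else is included. With mouse genomic DNA, HinfI leaves around 10 kb of subtelomere attached. Matching mouse and human fragments then disguise shorter mouse tracts, unless the offset is estimated by extrapolating length to zero probe signal, and removed.

That error requires a long stretch between the cut and the repeats. These plasmids have at most 40 base pairs of flanking DNA per fragment, under 3% of the band. The sizes can be read directly from the ladder: both arrays are about 1.5 kb long, and equal within the gel's resolution.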